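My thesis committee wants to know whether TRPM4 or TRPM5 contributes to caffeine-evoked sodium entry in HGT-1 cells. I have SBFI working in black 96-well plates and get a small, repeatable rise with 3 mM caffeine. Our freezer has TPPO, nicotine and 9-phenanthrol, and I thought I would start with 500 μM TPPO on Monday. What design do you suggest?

Start by silencing each channel separately, with qPCR confirmation and mock and non-targeting controls. Calculate each group's 30-minute response as ratio(caffeine)/ratio(vehicle) − 1, then look for a reproducible reduction.

Expect TRPM5 knockdown to remove most of the response, whereas Monday's plan would roughly double it, because 500 μM TPPO alone gives about as much signal as caffeine. Your other blockers mislead too, since nicotine reduces resting sodium and 9-phenanthrol shares SBFI's spectral range. TPPO's behavior at lower doses is uncertain, so titrate it alone before using it as supporting evidence.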